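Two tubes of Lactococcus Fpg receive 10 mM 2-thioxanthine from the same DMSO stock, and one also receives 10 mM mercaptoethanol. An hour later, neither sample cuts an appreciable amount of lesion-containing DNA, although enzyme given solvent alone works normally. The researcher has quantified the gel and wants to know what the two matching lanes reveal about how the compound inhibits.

Suppose disulfide formed in DMSO oxidises the zinc finger at a constant rate k. Intact enzyme obeys dE/dt = −kE, so the fraction of zinc released is 1 − exp(−kt). Equimolar thiol may only halve k. Taking 0.1 per minute for illustration, an hour releases nearly 100% without thiol and 95% with it. Matching lanes therefore cannot exclude oxidation.

Instead, fit k from continuous 500 nm readings with the zinc indicator PAR. Because k depends on disulfide, check the stock by LC-MS, then test fresh DMSO-free thione and fivefold excess TCEP. Both should suppress release.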